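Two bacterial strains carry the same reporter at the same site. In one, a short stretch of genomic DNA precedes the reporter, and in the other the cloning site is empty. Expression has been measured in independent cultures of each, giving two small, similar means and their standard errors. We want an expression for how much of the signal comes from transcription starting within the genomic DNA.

Measure a third strain, carrying the same fragment with all its candidate promoters inactivated by −10 point mutations. The need for it follows from what each strain reports.

The empty strain gives E = B₀, its background. The intact fusion gives I = B₁ + P, where P is promoter activity and B₁ is the background after insertion has altered read-through, junctions, RNA stability or translation. Therefore I − E = P + (B₁ − B₀).

If insertion lowers background by P, this difference is zero despite a working promoter. Averaging reduces noise but leaves the bracketed term, so two strains leave P unresolved.

One substitution per element, such as −7 T to A for sigma-70, preserves length and junctions. Provided no promoter survives and regulator binding is undisturbed, the mutant gives M ≈ B₁. Hence P ≈ I − M, with standard error √(SE_I² + SE_M²) for independent cultures assayed together.

A reproducibly positive value indicates activity, while zero speaks only for the elements and conditions tested. Little is known about the typical size or sign of B₁ − B₀, so estimate it for each fragment as M − E.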